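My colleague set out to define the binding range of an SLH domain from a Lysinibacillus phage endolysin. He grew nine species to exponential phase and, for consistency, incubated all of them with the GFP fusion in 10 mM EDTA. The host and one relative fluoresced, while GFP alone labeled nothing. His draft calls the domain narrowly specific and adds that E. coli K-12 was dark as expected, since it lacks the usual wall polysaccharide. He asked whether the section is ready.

The seven dark species should be marked unresolved for now. EDTA improves access, but it also releases lipopolysaccharide and disrupts S-layers, so it may remove the very material a probe binds. Lacking the usual polysaccharide does not exclude E. coli, which could carry a different ligand. Gram-positives can lose labeling too.

He should repeat all nine with untreated and treated portions of each culture. A reasonable start is about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA, for one hour at 37°C, followed by two washes. Only intact cells count. Unexpected positives need checking with a mutant whose conserved binding-motif arginine is replaced by alanine, once he confirms that it fails to label the host.

Every species labeled untreated belongs in the range, whatever happens with EDTA. Brighter treated cells suggest masked or occupied sites. Only a pair of dark results supports no detectable binding.

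The evidence for these false negatives is qualitative, and the surface ligands remain unidentified. His narrow range may hold, but the untreated cells must show it.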